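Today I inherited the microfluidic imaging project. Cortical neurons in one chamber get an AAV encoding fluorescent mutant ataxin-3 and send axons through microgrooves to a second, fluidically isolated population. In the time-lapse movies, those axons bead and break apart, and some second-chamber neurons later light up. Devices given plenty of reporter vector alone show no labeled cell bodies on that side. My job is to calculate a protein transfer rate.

A rate calculated today could credit protein transfer with cells that were actually transduced. The breaking axons may have carried vector past the fluid barrier and released it. Reporter-only axons never broke, so their clean result cannot settle this at any dose. I need devices with both vectors, in distinct colors, matched to reporter-only devices for capsid, promoter, timing and total particles. Downstream reporter after breakup would suggest vector escape, though only indirectly, so I will also probe recipients for transgene RNA. Until then, I cannot say which one moved.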